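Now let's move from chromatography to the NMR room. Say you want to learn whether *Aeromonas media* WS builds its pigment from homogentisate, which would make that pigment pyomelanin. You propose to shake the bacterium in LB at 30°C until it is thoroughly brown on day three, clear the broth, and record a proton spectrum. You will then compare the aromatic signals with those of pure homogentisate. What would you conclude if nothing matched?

You could conclude nothing against pyomelanin, because you would have arrived too late. In these very cultures, free homogentisate tops out near the end of the first day and is undetectable by the end of the second. The colour carries on deepening for a day after that. Changing the instrument doesn't change what is left in the flask, so the spectrometer faces the same problem as a column would. Draw your broth at 24 h, as the first tinge appears, remove the cells, and book the magnet for that same hour.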